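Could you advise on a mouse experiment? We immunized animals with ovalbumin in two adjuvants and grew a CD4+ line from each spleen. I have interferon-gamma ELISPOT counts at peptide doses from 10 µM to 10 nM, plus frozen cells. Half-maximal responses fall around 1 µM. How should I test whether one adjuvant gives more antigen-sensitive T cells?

Thaw the cells and extend the dilutions to 10 pM, including several peptide-free wells. Each line mixes many clones, and its midpoint follows the majority. A highly sensitive minority appears mainly as a low-dose tail, which your series could cut off.

Decide now to score each line by the lowest dose giving at least twice background before subtraction, then compare adjuvants by Mann–Whitney test. Bigger responses stay detectable further down even at equal avidity, so confirm that backgrounds match and that any tail survives dividing each curve by its maximum.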